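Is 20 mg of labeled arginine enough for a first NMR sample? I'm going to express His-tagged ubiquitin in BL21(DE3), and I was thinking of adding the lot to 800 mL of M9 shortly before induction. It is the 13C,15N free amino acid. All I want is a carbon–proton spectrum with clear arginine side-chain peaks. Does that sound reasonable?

Raise the concentration to 80–120 mg/L. With your supply, try shrinking the culture first, and accept less protein. Your plan gives 25 mg/L, and ubiquitin in BL21(DE3) in M9 incorporates little label up to about 40 mg/L, so you would spend everything on faint peaks. In the higher range, most of its arginine is labeled. Results do differ across labs, so use 1 mg in a 10 mL test and check incorporation by peptide mass spectrometry. If it labels well, put the remaining 19 mg into 190 mL.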